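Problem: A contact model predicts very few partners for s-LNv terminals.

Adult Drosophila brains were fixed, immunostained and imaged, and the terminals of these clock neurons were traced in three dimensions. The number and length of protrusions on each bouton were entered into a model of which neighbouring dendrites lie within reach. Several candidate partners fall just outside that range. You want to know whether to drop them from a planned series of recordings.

Cause: Such tracings arise from tissue that has kept its branches and boutons through fixation while losing the many thin filopodia those boutons bore in life. The model therefore inherits artificially smooth terminals and may underestimate their reach. Restaining cannot restore the missing structures.

Remedy: Keep the candidates until you have replaced the inputs.

1. Dissect brains singly in physiological saline at a consistent circadian time, sparing the dorsal surface.
2. Attach each unfixed brain to poly-lysine-coated glass in saline, with its posterior side facing a water-immersion objective.
3. Capture native fluorescence quickly at low power. Aim to finish within roughly 15 minutes of dissection, or sooner if pilot stacks show beading, swelling or drifting counts.
4. Trace filopodia separately from branches and boutons, then rerun the model for each brain.

Cautions: Hold reporter, copy number and temperature constant, since membrane-targeted labels and temperature may themselves reshape terminals. Explants may also differ from intact animals, and a dendrite within reach is not necessarily connected, so the recordings are still needed.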